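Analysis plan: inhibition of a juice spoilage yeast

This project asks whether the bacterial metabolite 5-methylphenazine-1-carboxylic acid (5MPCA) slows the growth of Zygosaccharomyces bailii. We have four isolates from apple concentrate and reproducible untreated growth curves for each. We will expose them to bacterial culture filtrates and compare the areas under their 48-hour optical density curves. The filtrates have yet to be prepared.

The obvious source is a Pseudomonas aeruginosa phzS mutant, but its overnight supernatant may lack appreciable 5MPCA while carrying other inhibitors. Neither growth nor inhibition would then answer our question.

We will instead use Escherichia coli K-12 with constitutive phzA-G, phzM and a late-frameshifted phzS (nucleotide 998) on a low-copy plasmid. Cultures will shake overnight at 30 °C in LB. Selection will be retained to protect yield, once we know the yeast tolerates the antibiotic. Cells will be removed by centrifugation and 0.22 µm filtration.

Experience with production varies among laboratories, so each batch must show a positive-mode LC-MS peak within 10 ppm of m/z 239.0815. Antibiotic-matched filtrates from empty-vector, phzA-G-only and complete-pathway strains should lack it.

Test and control filtrates will receive dithiothreitol to 5 mM just before exposure. Reduction strengthens antibacterial activity, but neither that benefit nor the effective dose is established for fungi. We will therefore also titrate dithiothreitol, test it alone and include unreduced filtrate.

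Aerated twofold series will begin at full strength, with each curve compared against equally diluted controls. Effects will be attributed to the mixture of 5MPCA and its red pyorubin derivatives.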